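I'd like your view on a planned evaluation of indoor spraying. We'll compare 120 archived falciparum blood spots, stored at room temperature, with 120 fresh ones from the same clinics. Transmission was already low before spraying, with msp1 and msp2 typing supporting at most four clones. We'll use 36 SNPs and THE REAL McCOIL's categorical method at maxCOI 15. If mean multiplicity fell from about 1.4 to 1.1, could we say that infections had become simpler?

Not from the means alone. Your estimator can reach far above the credible maximum, and one set of samples probably carries less information. With that combination, a few stray estimates can create a trend.

Old spots tend to lose calls. At low transmission, a generous maxCOI can give single-clone samples very high estimates even with no heterozygous calls, particularly when missing or minor-allele calls are plentiful. This is known from simulations, and its cause is unsettled. Just three archived samples misread as thirteen clones instead of one would supply your entire decline.

Don't assume 15 is modest enough. Set maxCOI to 4 for both periods, with M0 inside it, and tabulate missing, heterozygous and homozygous minor-allele fractions for every spot. Rerun at 8 and 15 from different starting values. Homozygous samples that climb with the cap are artifacts, whereas samples at 4 with heterozygosity supporting more clones justify raising it. Report simpler infections only if the fall persists under the locally supported cap and heterozygous calls decline too.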